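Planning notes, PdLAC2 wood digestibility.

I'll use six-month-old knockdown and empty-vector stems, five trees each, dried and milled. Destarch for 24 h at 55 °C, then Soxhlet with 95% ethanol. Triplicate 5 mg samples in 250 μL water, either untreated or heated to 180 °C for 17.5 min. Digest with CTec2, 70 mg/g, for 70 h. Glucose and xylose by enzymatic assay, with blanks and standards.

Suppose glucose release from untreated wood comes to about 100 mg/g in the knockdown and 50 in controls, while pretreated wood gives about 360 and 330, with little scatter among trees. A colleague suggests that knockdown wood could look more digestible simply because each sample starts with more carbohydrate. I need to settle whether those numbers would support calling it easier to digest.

Let's put a size on the colleague's suggestion. Wood of this kind is roughly 45% glucan, equivalent to about 500 mg of glucose per gram after hydrolysis. Untreated controls therefore release about a tenth of what they hold. To get 100 mg/g at that same conversion, we would need wood that was about 90% glucan, which is implausible for these stems. Even a generous 10% relative increase would only take us from 50 to 55. For pretreated wood, however, 360 against 330 is just 9%, so a rise from about 45% to 49% glucan could cover it.

Next we ask whether the handling could supply glucose or distort its measurement. Leftover starch could contribute, but we would need about 45 mg/g extra in the knockdown after a full day of destarching, which is unlikely. Ethanol removes free sugars, and any sugar carried in with CTec2 is common to both groups and covered by enzyme blanks. Wood phenolics can interfere with enzymatic assays, but extraction and assay dilution should leave far too little to create a twofold difference.

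We should also ask what the preparation does to the wall. Drying collapses pores, milling exposes surface, and ethanol removes extractives that could inhibit cellulases. Both groups get the same treatment, so these steps set the baseline. If knockdown wood mills finer, that could contribute, but it would take a marked size difference to double the yield. Heating to 180 °C opens both walls by removing hemicellulose and redistributing lignin, so we expect the gap to narrow.

So yes, these numbers support calling the knockdown wood easier to digest, with about twice the glucose release without pretreatment. We should describe the pretreated result as a 9% higher yield per gram, and measure glucan content before claiming that this smaller gain also reflects better conversion.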